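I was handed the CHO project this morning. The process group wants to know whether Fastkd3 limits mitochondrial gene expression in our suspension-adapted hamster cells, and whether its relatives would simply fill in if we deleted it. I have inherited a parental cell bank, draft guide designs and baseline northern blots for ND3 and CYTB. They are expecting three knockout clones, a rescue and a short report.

What does "fill in" require? The relatives have to be expressed, and nothing I have inherited tells me that they are, or even that Fastkd3 is. Human HAP1 cells can lack FASTKD2 without anyone having edited it. That varies from lab to lab and proves nothing about hamster cells, so I need to look at our bank directly. Three clones and a rescue would all inherit the same gap and agree perfectly.

The guides can wait while I run RT-PCR and immunoblots for all six members. I need expressing hamster cells alongside, because a blank lane could just mean that an antibody misses the hamster protein. I will load enriched mitochondria as well as total lysate, with a mitochondrial loading control.

If Fastkd3 is absent, deleting it would make it look dispensable for a trivial reason. I would switch to an expressing line, or add the gene and compare with empty vector.

If a relative is absent, my clones would be two members short. I would say so in the report and discuss compensation only for those expressed. To isolate the loss of Fastkd3, I would put that relative into both parent and knockout. If the gap between them narrowed, that would favour compensation.

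Once I have clones, I must repeat the blots, adding MRPP1 and ELAC2. Losing FASTKD3 can pull FASTKD5 down in human cells, and in some families a relative goes up instead. I want to see any such shift reverse on rescue.

For the RNA, I will score precursors and mature forms of each transcript separately, including in any double knockouts, since these proteins can work together or against each other. Finally, I will label newly made mitochondrial proteins. The process group cares about output, and I cannot infer that from RNA levels.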